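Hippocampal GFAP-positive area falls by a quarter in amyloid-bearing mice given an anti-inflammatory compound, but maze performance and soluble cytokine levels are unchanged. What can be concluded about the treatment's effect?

The compound reduced hippocampal GFAP-positive area, with no detectable benefit on the maze or change in the cytokines measured. Assuming a blinded, statistically sound comparison between animals, that is consistent with a reduction in one feature of astrocyte reactivity. It does not establish a general anti-inflammatory effect or neuroprotection.

Area can fall because astrocytes contain less GFAP, have smaller processes or are fewer in number. The first two are likeliest, and even modest dimming pushes fine processes below threshold. The effect could also be indirect, since fewer plaques would provoke less gliosis. Nor is lower GFAP necessarily beneficial, because reactive astrocytes can help contain pathology.

The unchanged outcomes do not contradict the histology. Soluble cytokines come from several cell types, notably microglia, and homogenates dilute local changes around plaques. Memory may depend on synaptic damage that treatment came too late to reverse. Both null results also depend on there being something to correct: if vehicle-treated amyloid mice performed like wild types, or cytokines sat near the detection limit, those assays could not show rescue. Look at the confidence intervals, since narrow ones argue against a useful effect at this dose and duration, whereas wide ones leave it open.

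I would next co-stain spare sections for GFAP, amyloid and Iba1. Less GFAP around plaques of similar size would indicate a dampened astrocyte response, while fewer plaques with unchanged halos would point toward an amyloid effect. Total area can also fall through GFAP loss between plaques while focal gliosis persists. That pattern is not universal, so check by size-filtering the existing masks to keep only clusters, then comparing clustered and total area by subregion. Sox9 counts would test for cell loss, and a GFAP Western would check the reduction independently of thresholding. Confirm brain exposure and target engagement before committing to an earlier or longer treatment study powered for behavior.

For now, a defensible statement is: "Treatment reduced hippocampal GFAP-immunoreactive area by approximately 25%, without detectable changes in maze performance or the soluble cytokines measured."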